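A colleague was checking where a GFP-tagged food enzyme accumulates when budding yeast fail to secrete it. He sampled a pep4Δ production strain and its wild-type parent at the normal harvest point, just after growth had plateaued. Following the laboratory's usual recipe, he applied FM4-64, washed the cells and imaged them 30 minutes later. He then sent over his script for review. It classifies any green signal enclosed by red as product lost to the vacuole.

The staining needs repeating before this script can be trusted. The recipe's half-hour chase suits log-phase yeast, whereas these cells were in early stationary phase, when dye reaches the vacuole far more slowly. Much of it was probably still in endosomes or the plasma membrane. A red cell surface would make the script call all intracellular product vacuolar.

For the parent, he should chase for about 3 hours at 30 °C after a 5-minute pulse at 2 µM, using that culture's cell-free spent medium at every step. He should not simply copy this time to the production strain, because pep4Δ delays delivery further and often leaves it incomplete at 3 hours.

I recommend trying 3, 4 and 5 hours in that strain, tallying rims against surface or punctate staining, and keeping the shortest chase that reliably outlines the vacuoles seen by transmitted light. Pulses should be timed backwards from harvest, with an extra parental sample at the longer chase.

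Support for these times is thin, and waiting longer may not suffice. If so, he should define vacuoles independently and state what fraction stained incompletely.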